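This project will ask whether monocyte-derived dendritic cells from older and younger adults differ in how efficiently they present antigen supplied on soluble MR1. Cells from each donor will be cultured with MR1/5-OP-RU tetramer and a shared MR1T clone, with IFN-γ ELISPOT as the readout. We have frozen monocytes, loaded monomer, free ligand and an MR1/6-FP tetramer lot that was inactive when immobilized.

Donor comparisons will depend on first validating the control at every dose with each donor's dendritic cells. Immobilized tetramer tests only direct recognition. Dendritic cells take up the reagent, and high concentrations of MR1/6-FP can then activate a clone, which we could mistake for better 5-OP-RU presentation. Because this is known for only one clone, we will measure its onset and size ourselves.

1. Both tetramers will be titrated at matched concentrations from well below 0.1 pM to our maximum dose. We expect half-maximal agonist responses around 0.2–1 pM. Doses borrowed from cell lines could be several hundredfold too high.

2. Background will come from each donor's cells plus the clone without reagent. The 6-FP series will have its own curve, which we will inspect for a late rise.

3. Any single-dose comparison will use a concentration giving a clear, unsaturated agonist response with 6-FP at background for all donors.

4. We will fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope, and compare curves' EC50 values by extra sum-of-squares F-test. Age comparisons will treat the donor as the replicate. Controls lacking a plateau will be summarized by where they leave background.

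5. Any rise will prompt tests with plate-bound reagent, without dendritic cells, and with anti-MR1 versus isotype antibody. Blocking will span the titration, because saturation can hide a roughly thirtyfold shift in the agonist curve.

6. Comparisons with monomer or free ligand will count four ligands per tetramer, assuming full occupancy.

7. We will check 5-OP-RU transfer in MR1-knockout presenting cells. Responses should vanish, return with wild-type MR1, and stay absent with a mutant unable to present this ligand. That outcome would not explain a 6-FP response or justify calling 6-FP an agonist.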